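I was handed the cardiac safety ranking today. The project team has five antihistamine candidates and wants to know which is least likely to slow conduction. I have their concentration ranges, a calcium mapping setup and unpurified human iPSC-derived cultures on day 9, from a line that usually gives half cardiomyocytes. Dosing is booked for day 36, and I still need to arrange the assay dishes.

My ranking needs sheets that conduct evenly before dosing. If I seed them near the booking, I will be dissociating cells past roughly day 20, when they can reconnect poorly. I could then blame a compound for slowing or dropped beats caused by my preparation.

So I will seed every dish on day 15, inside the day 12-18 window, and age them in place. That gives 21 days, comfortably above the required 10.

The cutoff is not well established across lines, so I will also compare day 14, 18 and 24 transfers, untreated, on day 36.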